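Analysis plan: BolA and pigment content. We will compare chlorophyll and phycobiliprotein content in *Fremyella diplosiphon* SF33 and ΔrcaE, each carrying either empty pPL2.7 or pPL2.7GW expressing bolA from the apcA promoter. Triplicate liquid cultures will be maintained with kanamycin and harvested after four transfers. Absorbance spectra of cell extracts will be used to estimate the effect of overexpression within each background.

Culture conditions. The bolA cultures will receive 3.5 µg/ml kanamycin in SF33 and 6 µg/ml in ΔrcaE, doses that support growth and overexpression. Each empty-vector comparator will receive the matching dose. A uniform 50 µg/ml is unsuitable, because although empty-vector SF33 tolerates it, the overexpressors lyse at far lower concentrations. Lysis can also be delayed for several transfers, and pigment lost to the medium could then be mistaken for reduced pigment production.

Sample eligibility. An aliquot will be centrifuged at every transfer. Blue or pink supernatant will be recorded as evidence of lysis, and affected cultures will be reported separately. Overexpression at the working dose will be verified by immunoblot against the comparator.

Selection control. Whether these doses suppress plasmid-free cells is unsettled. Each untransformed host will therefore be inoculated at its assigned dose, and any growth will trigger monitoring of plasmid retention.

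Primary comparison. We will calculate pigment differences within each host, using cultures that remain intact through all four transfers and requiring confirmed overexpression in the bolA group.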